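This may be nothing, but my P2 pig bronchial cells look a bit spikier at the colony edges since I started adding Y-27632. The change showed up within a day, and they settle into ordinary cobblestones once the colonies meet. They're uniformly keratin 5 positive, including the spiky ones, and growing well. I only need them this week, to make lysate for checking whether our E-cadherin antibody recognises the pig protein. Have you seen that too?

That's a well-recognised effect of Y-27632, and your cells sound fine. Inhibiting ROCK relaxes the actomyosin tension that keeps colony borders smooth, so cells with a free edge put out thin processes, then look like cobblestones again once they have neighbours all round. The onset within a day fits, and keratin 5 in the spiky cells argues against fibroblasts. You can leave the Y in.

For the lysate, let them reach confluence so you have plenty of protein and established junctions. Rinse twice with cold PBS and scrape directly into cold RIPA with protease inhibitors, using about 100 to 150 µL per well of a six-well plate. Avoid harvesting with trypsin, which cleaves E-cadherin and could make a good antibody look bad. Leave on ice for 20 to 30 minutes, spin at about 14,000 g for 10 minutes at 4°C, and load 10 to 20 µg of the supernatant protein on an 8% gel.

You're looking for a band at about 120 kDa. If you can, run an epithelial lysate from a species the antibody is known to recognise alongside it, such as Calu-3 or MCF-7 for human, so you can tell a lack of pig reactivity from a failed blot.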